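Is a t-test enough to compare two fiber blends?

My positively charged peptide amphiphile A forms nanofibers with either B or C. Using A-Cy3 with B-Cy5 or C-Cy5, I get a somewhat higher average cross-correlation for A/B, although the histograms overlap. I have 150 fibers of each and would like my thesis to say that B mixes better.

A quick t-test could credit B with a difference that the fluorophores created. Both the average and the histogram can change when Cy3 and Cy5 switch monomers, even with 5 mol% label placed away from the β-sheet region. The effect needn't be equal for B and C.

Image A-Cy5 with B-Cy3 and with C-Cy3, then view all four histograms separately. If the winner flips, or switching moves a mean by roughly the gap you are testing, microscopy cannot settle this.

Either way, rest the claim on unlabeled fibers, titrated with base until their circular dichroism near 220 nm stops changing. Across mixing ratios at one total concentration, compare that signal with the mole-fraction-weighted average of the pure signals. A discrepancy beyond replicate error suggests mixing, while a match is uninformative if the pure signals are alike. Also dilute pure and equimolar samples 100-fold into D2O, check that fibers last, and follow each monomer's exchange by mass spectrometry. Partners that mix move toward shared kinetics.

If both tests favor B, say so qualitatively.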